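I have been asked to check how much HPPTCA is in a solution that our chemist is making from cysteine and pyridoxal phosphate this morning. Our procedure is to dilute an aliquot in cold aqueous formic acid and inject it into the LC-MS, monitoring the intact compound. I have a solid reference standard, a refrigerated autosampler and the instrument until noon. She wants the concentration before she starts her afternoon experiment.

There is no labelling reagent in these vials, and the detector sees HPPTCA itself. That settles how I should time the work.

A long wait is needed when HPPTCA is measured as its derivative with the thiol label CMQT. In that assay, acid probably opens the sulfur-containing ring, and leftover reagent traps the sulfur over about five hours at room temperature. Injecting early then misses much of the signal. I have the same analyte and an acidic solution, but nothing to form that stable derivative. Leaving my vials on the bench would only give an unstable compound time to break down.

I will therefore work cold and promptly, as our procedure says. I will get the instrument ready first, dissolve the standard fresh, keep that stock dark at 4 °C and use it within four hours. Calibrators and sample will go into the same diluent just before injection. Then I will read the concentration from the curve, multiply by the dilution factor and give her the result with its sampling time.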